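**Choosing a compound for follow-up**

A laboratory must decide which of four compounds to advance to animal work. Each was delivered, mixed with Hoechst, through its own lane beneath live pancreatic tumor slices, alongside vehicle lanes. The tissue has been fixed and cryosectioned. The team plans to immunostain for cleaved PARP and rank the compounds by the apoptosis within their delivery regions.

The ranking depends on assigning tissue to the correct compound, so record the Hoechst pattern on dry, unmounted sections first. Wetting can spread the dye to all nuclei despite fixation, blurring the regions and distorting their scores. Next, immunostain and register the result to the dry image using structural landmarks alone. Center equal strips on the dry lane positions, calculate positive area divided by tissue area, and rank the compounds relative to vehicle. Because the spreading has only been described qualitatively, check it by imaging a spare section before and after rehydration.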